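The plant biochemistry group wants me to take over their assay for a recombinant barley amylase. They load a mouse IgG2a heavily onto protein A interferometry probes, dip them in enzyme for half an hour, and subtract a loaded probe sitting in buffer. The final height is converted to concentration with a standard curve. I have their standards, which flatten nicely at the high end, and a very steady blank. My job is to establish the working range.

My first move should be to leave the strongest standard running for up to two hours and watch the raw signal. Their half-hour readings cannot tell me whether the probes are full or are losing complexes as fast as they gain signal. Antigen loosens some antibodies from protein A, and a blank without amylase would stay steady throughout. With so much antibody loaded, a loss of several percent could take a sizable bite out of the enzyme response.

I will match the loading across probes and run buffer and an unrelated protein beside that standard. I also need an unrelated antibody dipped in amylase.

What would convince me? I am looking for a downturn faster than the blank's, seen only when this antibody meets amylase. Remaining above the blank would not clear it.

If that happens, I will fix the antibody covalently to amine-reactive probes and rebuild the standard curve there. Otherwise, once a covalent run confirms the curve shapes, their subtraction can stay. Too little is known for me to guess from the subclass.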